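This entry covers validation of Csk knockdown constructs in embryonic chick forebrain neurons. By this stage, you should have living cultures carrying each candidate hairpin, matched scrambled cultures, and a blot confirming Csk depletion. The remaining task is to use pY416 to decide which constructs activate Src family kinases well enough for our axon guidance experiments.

Read the surface-associated kinase. Csk acts at the plasma membrane, so unaffected internal kinase may make a good hairpin look inactive in whole lysate.

1. Rock intact cells in 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C to label only exposed proteins.
2. Wash twice with 50 mM glycine in PBS to quench the reagent.
3. Lyse for an hour on ice in Tris-buffered saline with 1% Triton X-100 and protease and phosphatase inhibitors. Exclude SDS, which would detach the kinases from their labeled partners.
4. Sonicate, clear, and save an input sample as the whole-cell reference.
5. Bind the rest to streptavidin-Sepharose for an hour at 4°C. Wash with 50 mM Tris, 150 mM NaCl and 2 M urea to reduce background.
6. Boil both fractions in reducing sample buffer and blot fixed, unsaturated proportions together so that signals are comparable.
7. Divide pull-down pY416 by input pY416, then by the scrambled ratio. Values reproducibly above one, with steady input, support local activation.

The supporting evidence comes from mouse neurons, so pilot this in chick with a no-biotin control.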